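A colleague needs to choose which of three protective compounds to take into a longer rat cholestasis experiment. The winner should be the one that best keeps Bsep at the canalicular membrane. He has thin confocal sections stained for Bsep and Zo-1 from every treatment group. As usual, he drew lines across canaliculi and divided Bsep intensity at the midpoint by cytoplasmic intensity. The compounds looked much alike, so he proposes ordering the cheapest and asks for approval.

Reanalyze before ordering, because this readout could conceal the best compound. A thin section's midpoint may contain microvilli or bare lumen, which probably blurs differences in retention. Choose profiles with two well-separated, equally bright Zo-1 peaks, and ignore the center. Sum Bsep in 0.5 µm windows centered on those peaks. Divide by the combined signal from the next 0.5 µm outward and a deeper 1 µm cytoplasmic window, using both sides. Confirm that untreated cholestasis lowers this ratio, then rank compounds by how well they restore it, with animals as replicates.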